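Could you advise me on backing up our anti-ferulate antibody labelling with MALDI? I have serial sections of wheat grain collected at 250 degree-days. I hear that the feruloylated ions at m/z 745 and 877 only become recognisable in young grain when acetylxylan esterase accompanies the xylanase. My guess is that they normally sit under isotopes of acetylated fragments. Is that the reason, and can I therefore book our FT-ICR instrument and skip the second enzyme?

The effect is real in young grain of one cultivar at least, but your explanation is only a possibility. The M+2 isotopes of acetylated 743 and 875 do land there. However, the esterase might also generate your ions, by deacetylating other feruloylated fragments or helping xylanase release more, and resolution could not replace that. Run neighbouring sections on the FT-ICR with and without esterase, dosed to eliminate the 42 Da ladders. Unless xylanase alone gives comparable, resolved feruloylated peaks, validate your antibody against region-averaged spectra from the two-enzyme digest.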